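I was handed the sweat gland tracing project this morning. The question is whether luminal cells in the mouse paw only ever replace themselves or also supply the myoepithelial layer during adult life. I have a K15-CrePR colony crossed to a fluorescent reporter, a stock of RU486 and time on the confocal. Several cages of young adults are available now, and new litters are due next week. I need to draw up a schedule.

I must induce the new pups daily from postnatal day 5 through 9 and let them grow up afterward. My question concerns adults, but the label is inherited, so waiting gets me to the right age.

Using the available adults would be quicker, but K15 seems to become less selective once the glands mature. Could I get away with a short pulse? Probably not, since even two days marks myoepithelial cells. They would sit there for months, and I would end up calling them luminal descendants.

I'll take some paws at day 22, stain for K8 and smooth muscle actin, and work out what share of each mouse's labeled coil cells is myoepithelial. I need that near zero, with luminal labeling well above vehicle. I'll also age separately housed vehicle litters to measure leak at the endpoint.

Not every lab gets the same result, so I should test the age effect here. That gives a few of those adults a use: dosed now, they should show label in both layers.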